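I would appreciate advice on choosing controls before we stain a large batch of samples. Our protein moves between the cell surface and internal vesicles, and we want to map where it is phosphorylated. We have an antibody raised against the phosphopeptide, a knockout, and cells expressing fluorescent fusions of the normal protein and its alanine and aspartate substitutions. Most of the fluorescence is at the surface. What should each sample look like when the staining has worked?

A quick answer would label untreated wild type positive and both substitutions negative, and two of those labels could be wrong. If phosphorylation accompanies departure from the surface, the abundant surface protein offers little to stain. Meanwhile, some antibodies bind aspartate well, and no phosphatase can remove that epitope.

Begin with one blot comparing phosphorylated wild type, its phosphatase-treated counterpart and both substitutions. If only phosphorylated wild type and aspartate react strongly, test aspartate as a positive for detection. Many antibodies ignore it.

Next, check whether the alanine variant leaves the surface slowly, which would point to an internal phosphorylated pool. Stain with and without a treatment that traps your protein inside, scoring intensity and overlap with the tag in each compartment. Treat the negatives identically, using a knockout that also lacks relatives sharing the epitope.

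Derive limits from repeated runs. Look for aspartate staining that tracks its tag and an internal gain in trapped wild type that negatives lack. An unstained wild-type surface is then acceptable. Evidence for this pattern is narrow, and internal staining alone does not show that phosphorylation drives departure.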